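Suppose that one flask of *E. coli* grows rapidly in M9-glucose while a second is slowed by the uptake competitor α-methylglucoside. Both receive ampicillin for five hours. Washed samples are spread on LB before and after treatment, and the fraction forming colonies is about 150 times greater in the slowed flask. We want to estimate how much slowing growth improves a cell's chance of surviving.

Let s be survival and r the probability that a survivor forms a colony. Plates measure sr, so the observed ratio equals the true ratio times r(slow)/r(fast). Damaged cells can recover in their own medium yet die on rich agar. If r is near one for slow cells and one in fifty for fast cells, 150-fold means only threefold. Since r is poorly known across strains, we must measure it.

Dilute washed cells tenfold in their own drug-free medium, in at least three series reaching sterility. Incubate until no new wells turn turbid, allowing for lag plus about 28 doublings.

At λ viable cells per mL, a well retaining vᵢ mL of original sample stays sterile with Poisson probability exp(−λvᵢ). With pᵢ of nᵢ wells positive, the log likelihood is

Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ].

Setting its derivative to zero gives

Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ.

Solve numerically for λ, the most probable number. Then s = λ(after)/λ(before), and protection is s(slow)/s(fast). Parallel plate counts divided by λ estimate r separately for each flask.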